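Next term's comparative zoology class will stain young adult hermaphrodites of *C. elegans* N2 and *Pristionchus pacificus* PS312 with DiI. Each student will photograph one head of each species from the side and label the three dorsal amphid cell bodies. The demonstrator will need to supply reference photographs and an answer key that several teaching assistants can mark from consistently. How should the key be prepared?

1. Label the *C. elegans* photograph ASK, ADL and ASI from nose to tail, as that order is established.
2. Work out the *P. pacificus* answers separately. The photographs look alike, but a copied key would probably reward three wrong names.
3. Prepare separate DiI and DiO slides of PS312. DiO marks only AM2 within the trio, so its dorsal cell should correspond to the hindmost DiI cell. If it does not, confirm the stain on *C. elegans* and trace the axons first.
4. Enter the hindmost cell as AM2 (ADL). Its axon stays out of the commissure and branches dorsally and ventrally, as that of ADL does.
5. Enter the middle cell as AM4 (probably ASK) and the foremost as AM9 (probably ADF). The case for ADF rests mainly on the bulbous base under its two cilia.
6. Put the AM numbers and drawings of the axons and endings in the handout, because students cannot deduce homology from three spots.
7. Award full marks for AM9, AM4 and AM2 in that order, with ADL justified by its axon and the other two names offered tentatively.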